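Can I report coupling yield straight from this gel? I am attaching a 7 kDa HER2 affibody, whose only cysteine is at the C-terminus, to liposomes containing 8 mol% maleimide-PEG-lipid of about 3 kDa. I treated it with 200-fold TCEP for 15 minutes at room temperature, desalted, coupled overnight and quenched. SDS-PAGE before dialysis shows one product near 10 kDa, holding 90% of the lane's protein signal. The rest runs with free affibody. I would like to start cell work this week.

Yes, you can. Coupling efficiency is conjugated / (conjugated + free), which gives about 90%, provided that you subtracted background and neither band is saturated. You sampled at the right point, since dialysis would have removed free protein and inflated the figure.

Your recipe does need care when the protein has an internal disulfide, as a nanobody does. That much TCEP for that long can apparently open even a buried bond, and a surface with 8 mol% maleimide can then capture the two extra thiols. The yield looks excellent while the protein carries up to three lipids.

Your affibody, however, has just one cysteine, so it has no internal disulfide to open. TCEP simply frees that thiol from dimers or small capping molecules. The gel agrees, because (10 − 7) / 3 gives one lipid per protein. You have no reason to shorten the reduction or lower the maleimide content.

Dialyze away the free affibody and go on to your usual binding test on HER2-positive and HER2-negative cells, including competition with free affibody.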